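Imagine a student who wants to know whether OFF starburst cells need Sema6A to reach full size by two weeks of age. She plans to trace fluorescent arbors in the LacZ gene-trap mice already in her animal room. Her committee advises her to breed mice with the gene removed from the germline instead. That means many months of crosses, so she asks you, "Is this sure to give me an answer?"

Yes. At that age, deleting the gene exposes the defect, and she should expect OFF arbors to lose almost half their area. With the trap, she would see abnormal ON cells beside normal-looking OFF cells and draw the wrong conclusion. We suspect the trap still works a little, though the advice doesn't come from testing the alleles side by side. Antibody staining can mislead her too, so she should image whole cells and check a tagged allele or single-cell sequencing. Tell her to start breeding, verify that the protein is gone, and then trace.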